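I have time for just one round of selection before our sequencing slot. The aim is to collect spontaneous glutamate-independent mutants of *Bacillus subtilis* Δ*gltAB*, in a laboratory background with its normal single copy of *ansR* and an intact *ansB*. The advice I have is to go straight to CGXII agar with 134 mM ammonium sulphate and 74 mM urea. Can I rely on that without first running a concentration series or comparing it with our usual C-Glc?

Yes, you can skip the pilot. This is the organism, deletion and selection for which that recipe is known to work. Usual C-Glc supplies 25 mM ammonium sulphate and remains empty for eight days after receiving about 10⁷ cells. Supplementing it with urea produces a few suppressors, increasing the ammonium about fivefold produces considerably more, and doing both produces the most. A second copy of *ansR* would sharply reduce recovery even then, but your strain has only one.

Here is how to use your single round.

1. Make the CGXII glucose agar with 17.7 g of ammonium sulphate and 4.44 g of urea per litre in total, which gives the concentrations you quote. Add the urea from a filter-sterilised stock once the autoclaved agar has cooled enough to pour.
2. Grow several cultures from separate colonies with glutamate available, so that you can obtain independent mutations.
3. Wash the cells in medium lacking glutamate and spread approximately 10⁷ on each plate.
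4. Incubate at 37°C, protecting the plates from drying.
5. Take the first colonies by day three. These derepress aspartase, chiefly through loss of AnsR function, and some carry a *citG* mutation too.
6. Return the plates to the incubator until day eight, and take the latecomers as well.
7. Purify all isolates on the same agar and sequence them alongside the parent. Inspect depth across *ansB*, since late isolates can have amplified it.

The mutants draw ammonium in through aspartase, which does the job less efficiently than the native pathway. It is still an open question whether the nitrogen-rich agar promotes the production of mutants or their outgrowth, but your collection does not depend on the answer. Pour the CGXII and start the selection early enough to allow the full eight days plus purification.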